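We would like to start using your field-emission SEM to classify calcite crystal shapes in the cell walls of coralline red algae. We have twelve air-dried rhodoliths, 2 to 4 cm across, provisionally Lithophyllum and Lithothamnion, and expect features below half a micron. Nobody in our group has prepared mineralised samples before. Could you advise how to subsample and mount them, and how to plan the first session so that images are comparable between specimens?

Freshly fractured pieces with a thin platinum coat are the best starting point, as they preserve crystal shapes and need no fixation or polishing. Prepare all twelve, but treat the first session as a half-day pilot on two specimens per genus.

1. Photograph and code each rhodolith, and put a clean chip in silica gel for DNA, since the identifications are provisional.
2. Remove three sound, well-separated protuberances with side cutters. Split each lengthwise with a blade and a light tap to give pieces 3 to 5 mm across. Break smooth crusts perpendicular to the surface.
3. Choose faces that lack borings and include the outer surface, ideally with the crust base or a buried conceptacle. Blow off dust and dry overnight at 35 to 40 °C. Avoid acid, bleach and sonication, which can alter fine textures.
4. Mount fracture side up on labelled aluminium stubs, at similar heights. Run carbon or silver paint up to the edge of each face, then leave overnight in a desiccator.
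5. Coat with about 5 nm of platinum, tilting and rotating. Any new break needs recoating.
6. Begin with in-lens secondary electrons at 3 kV, low current and 4 to 5 mm working distance. Streaks or bright patches usually mean charging, so check the paint or lower the voltage. Then keep the settings fixed.
7. Sample the same tissue each time. Try the hypothallus (the basal layer, or prostrate cells overgrowing a conceptacle roof). In Lithophyllum, the primary crystals between filaments tend to be regular rhomboidal plates there, but can be misclassified as granules elsewhere. This may not hold in your material, especially Lithothamnion, so check both genera against the epithallial and meristem side walls at the surface, the usual basis for clade assignment. Take images at fixed field widths of about 200, 20 and 3 µm, aiming for five cells per piece and roughly an hour per specimen.
8. Use the pilot to choose the tissue and define shape categories, separating crystals lining the cell from those between filaments. Score the full set blind, treating each rhodolith as one replicate.

Plates seen edge-on can pass for rods, so check doubtful crystals at a second tilt. If fractures are too uneven to compare, switch all specimens to epoxy-embedded, polished and lightly etched sections, which control orientation better but can round crystal edges.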